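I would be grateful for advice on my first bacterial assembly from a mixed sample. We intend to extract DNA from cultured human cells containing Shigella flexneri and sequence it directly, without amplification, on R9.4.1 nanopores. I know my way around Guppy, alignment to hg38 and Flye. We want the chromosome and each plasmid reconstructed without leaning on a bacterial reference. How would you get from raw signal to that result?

The choice that matters most is which reads you assemble. If you use everything that misses hg38, human repeats will come out looking like plasmids, and the chromosome will be intertwined with the largest plasmid. You can avoid this by using the 6-methyladenine (6mA) laid down by Dam, an enzyme found in Shigella but not in mammals.

First, process the raw signal with Guppy's all-context modification model. Confirm that the modification tags stay attached to the reads as you go.

Second, align to hg38 and set the matching reads aside. What is left is only potentially bacterial, so its volume is no measure of your Shigella coverage. Thinning it at random won't enrich it either.

Third, search each leftover read's own sequence for Dam recognition sites, and keep the read if at least one carries a 6mA call. Don't be alarmed if this removes something like nine reads in ten, as the approach still works with losses that large. Stick to Dam, whose calls hold up without a bacterial reference. Calls for the cytosine mark made by Dcm do not discriminate usefully among unaligned reads here.

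Fourth, assemble the kept reads in Flye. You will get plasmids and a chromosome in line with the known genome, though the chromosome may come as a few segments that you cannot confidently orient.

The tangle may clear because residual human reads are gone. It is also possible that selection favours longer, cleaner reads that resolve Shigella's own repeats, in which case filtering on length and quality might untangle it just as well. You don't need to settle that to proceed, so build Dam selection in after host subtraction from your very first run.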